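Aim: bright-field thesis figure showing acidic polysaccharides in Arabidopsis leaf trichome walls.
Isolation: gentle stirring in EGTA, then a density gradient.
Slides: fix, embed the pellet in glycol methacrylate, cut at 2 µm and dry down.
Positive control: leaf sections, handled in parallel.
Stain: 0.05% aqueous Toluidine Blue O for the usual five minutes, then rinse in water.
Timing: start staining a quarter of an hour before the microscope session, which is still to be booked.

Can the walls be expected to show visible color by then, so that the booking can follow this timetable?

A trichome wall presents two very different surfaces to an aqueous dye. The outside carries a waxy cuticle, which can make intact trichomes slow to stain, whereas a cut face exposes the polysaccharides directly. Which will the Toluidine Blue meet here? At 2 µm, the sections are much thinner than a trichome is wide, so essentially every profile will offer cut wall. Glycol methacrylate is hydrophilic and admits the dye without resin removal. Slow penetration is therefore no reason to lengthen the schedule.

Is an isolated trichome chemically the same as one still on the leaf? Not quite, since EGTA removes calcium and can release some calcium-linked pectin. That should matter most at the attachment site. Gentle stirring is unlikely to strip the acidic polymers from a thick, cuticle-covered wall, where pectin is also held by covalent links and association with cellulose. Removing calcium leaves the remaining carboxyl groups available to a cationic dye.

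Could the wall itself differ from those in the leaf control? Mature trichome walls are thicker, and their pectin esterification and phenolic content can vary between layers and from base to tip. Some regions may consequently look paler or bluer than the reddish purple of mesophyll walls. Such differences reflect composition, so longer staining would do little to remove them. The parallel leaf sections will already show whether the dye and processing have worked.

That leaves the quarter of an hour. Fixation, embedding, cutting and drying down all precede it, so it only has to hold five minutes of staining, a rinse, and a brief drying or a coverslip. The color appears as the dye binds, with no development step, and viewing soon afterward suits the purple metachromasia, which shows best in hydrated walls.

Yes, the walls can be expected to show visible color by the start of the session. Book the microscope on this timetable.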